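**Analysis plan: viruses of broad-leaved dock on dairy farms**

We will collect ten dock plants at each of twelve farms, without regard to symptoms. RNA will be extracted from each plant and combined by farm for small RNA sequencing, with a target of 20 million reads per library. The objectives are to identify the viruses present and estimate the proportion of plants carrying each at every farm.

**Basis of estimates.** Prevalence will come from individual RT-PCR on aliquots set aside before pooling. Because small RNA output varies with viral load and silencing, heavily infected pools may appear negative at our target depth. We will derive no detection limit from strongly positive libraries.

**Discovery.** Each library will be mapped against all viruses assembled here or reported regionally. Any two of the following will flag a virus: a contig, over 200 mapped reads per million total reads, and over 60% genome coverage. Unflagged viruses will not be considered absent.

**Testing.** All twelve pools, flagged or otherwise, will undergo RT-PCR for every candidate. Each positive result will trigger tests of all ten plants, so the budget allows for 120 individual assays per virus.

**Quality control.** Primers will be compared with our assemblies, runs will carry positive and negative controls, and products will be sequenced. Unexpected positives will be re-extracted.

**Reporting.** We will present positives divided by plants tested, with 95% binomial intervals. Farms lacking valid RT-PCR results will receive no count or interval. Detection will indicate viral RNA without proving replication.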